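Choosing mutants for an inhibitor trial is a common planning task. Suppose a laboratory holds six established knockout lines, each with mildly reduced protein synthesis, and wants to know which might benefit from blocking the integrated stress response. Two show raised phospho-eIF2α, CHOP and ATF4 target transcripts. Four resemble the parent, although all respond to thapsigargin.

Shortlisting only two could discard responsive lines. Chronic, weak activation can escape all these markers, and thapsigargin validates only large responses. First measure ATF4 translation by flow cytometry, using a red reporter behind ATF4's upstream open reading frames and GFP on a duplicate promoter. On four days, divide median per-cell red/GFP by the vehicle-treated parental value. Retain knockouts whose independent clones consistently exceed 1 and revert with both the inhibitor ISRIB and gene restoration. No validated cutoff exists, so check that falling GFP is not responsible. Then test each hoped-for benefit separately.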